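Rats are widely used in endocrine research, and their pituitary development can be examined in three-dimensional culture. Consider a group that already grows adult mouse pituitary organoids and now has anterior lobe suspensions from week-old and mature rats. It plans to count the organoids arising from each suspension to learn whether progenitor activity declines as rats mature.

Organoid counts arise from an interaction between cells and the signals around them, including those they make themselves. In mice, the full adult cocktail suppresses neonatal outgrowth and conceals a large age difference. Young cells may already supply some of the factors, although that explanation is unproven. Borrowing the cocktail for rats risks the same false similarity.

Culture both rat ages in complete medium and in a reduced version retaining only RSPO1, EGF, p38 inhibitor and cholera toxin in the supplemented base. Split at least three independent isolates per age across the two, with identical seeding and counting. Compare ages within each medium and test the interaction, accounting for shared isolates. If reduction boosts the young cultures and spares the adults, use it for the main comparison.

This mouse recipe cannot be assumed to transfer. Should the pattern differ, withdraw factors singly and divide each count by its complete-medium control, noting increases as well as decreases. Retain factors whose withdrawal costs organoids, then test them together at both ages, because redundant factors can each appear dispensable.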